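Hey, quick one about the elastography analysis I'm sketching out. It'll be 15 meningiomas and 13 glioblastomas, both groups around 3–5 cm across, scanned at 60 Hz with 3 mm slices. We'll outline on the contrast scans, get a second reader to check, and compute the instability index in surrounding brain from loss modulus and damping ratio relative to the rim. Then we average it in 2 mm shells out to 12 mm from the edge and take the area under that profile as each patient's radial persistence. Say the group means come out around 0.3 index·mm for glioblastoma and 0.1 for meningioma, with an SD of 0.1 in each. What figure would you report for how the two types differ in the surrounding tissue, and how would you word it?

Your shells start at each tumor's edge, so the area under the profile sums instability over the same 12 mm of surrounding brain in everyone. Fixed distances could mislead if one type were much larger, since a bigger mass may deform tissue farther out. But both groups span 3–5 cm, and any leftover size imbalance is very unlikely to produce a gap of two standard deviations.

I'd report the absolute difference of 0.20 index·mm. Its standard error is about 0.038, so the wording could be:

"Radial persistence of the instability index within 12 mm of the tumor margin was higher in glioblastoma (mean 0.30, SD 0.10 index·mm; n = 13) than in meningioma (mean 0.10, SD 0.10; n = 15), a difference of 0.20 index·mm (95% CI 0.12–0.28; Cohen's d = 2.0; p < 0.001), in tumors of comparable size."

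That's more informative than "threefold," because the small meningioma mean makes the ratio imprecise. Plot the two mean profiles alongside it so readers can see where they separate.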